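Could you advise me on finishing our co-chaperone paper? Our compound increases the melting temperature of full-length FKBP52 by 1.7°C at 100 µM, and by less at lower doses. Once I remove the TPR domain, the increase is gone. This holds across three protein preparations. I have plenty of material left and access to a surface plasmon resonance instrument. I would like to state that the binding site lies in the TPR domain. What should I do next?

Hold that claim for two experiments, because a detergent can also give a reproducible, dose-dependent shift that needs one domain. First, compare vehicle, compound, and 100 µM CHAPS on both proteins under identical conditions. Groups get differing results with detergents, including decreases, so find out how yours respond. A pattern shared with CHAPS leaves specificity unresolved. Second, inject twofold compound dilutions from 200 µM, if soluble, over immobilized protein. Claim a single site only if the response levels off no higher than the immobilized protein response times the compound-to-protein molecular weight ratio.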